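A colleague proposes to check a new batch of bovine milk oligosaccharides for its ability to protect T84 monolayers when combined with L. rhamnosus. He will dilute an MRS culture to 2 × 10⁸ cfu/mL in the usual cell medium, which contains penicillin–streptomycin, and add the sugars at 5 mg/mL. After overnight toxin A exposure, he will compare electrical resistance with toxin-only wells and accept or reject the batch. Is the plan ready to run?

As written, the plan could reject a good batch for two separate reasons. The inoculum is too heavy, since this pair protects best at a starting 10⁵ cfu/mL and loses all protection above 10⁷. Penicillin–streptomycin also abolishes protection, so correcting either problem alone will not be enough.

He should switch to antibiotic-free medium and test tenfold steps from 10⁴ to 10⁸, plus his proposed dose, with and without the sugars. The bacteria belong directly on the monolayer. After 2 hours, he should add enough toxin to leave unprotected wells at 20% of baseline about 20 hours later.

He also needs sugar-only wells and a positive reference such as 20% MRS broth. Because MRS protects, he should test the amount carried over from his culture and try washing the bacteria if it contributes. Medium near pH 5 is normal in protective cultures and is no reason to discard wells.

If only the reference protects, he should reconsider the sugar dose or pairing. Otherwise, he should confirm the combination's best inoculum and judge the batch there.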